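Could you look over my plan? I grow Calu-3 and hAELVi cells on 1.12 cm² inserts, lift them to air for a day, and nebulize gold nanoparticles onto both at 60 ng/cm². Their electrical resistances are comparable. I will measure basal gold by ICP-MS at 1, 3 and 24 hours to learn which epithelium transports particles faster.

First measure each line's surface liquid, because depths can differ severalfold. A deeper layer dilutes gold and lengthens its journey, which could mimic slower transport.

At exposure time, pipette the liquid from about ten unrinsed spares per line. Depth in µm is 10 × volume (µL) / area (cm²). Use confocal imaging below about 10 µm, and add the nebulized depth.

At each harvest, assay apical rinses, cells and basal medium separately. Suspect the liquid if the deeper culture retains gold apically, then catches up. This mechanism is unproven, so equalize depths and retest before crediting the cells.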